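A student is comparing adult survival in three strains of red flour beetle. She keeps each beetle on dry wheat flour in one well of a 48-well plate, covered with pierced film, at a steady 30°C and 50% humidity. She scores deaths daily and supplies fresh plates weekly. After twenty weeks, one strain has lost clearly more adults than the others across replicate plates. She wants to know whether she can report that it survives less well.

**Question 1. When can weekly plate replacement distort a comparison of strains?**

It can do so when insects live for weeks on moist food in sealed wells. Water condenses and gathers into droplets, which appear to cause accidental deaths in fruit flies. Some strains are more susceptible, so their losses resemble faster ageing. Fresh plates every 2–3 days help in that setting, whereas roomier wells do not.

**Question 2. Which detail decides whether that concern applies to these beetles?**

Their food is dry flour. There is no moist gel to saturate the air in the well, and at a steady temperature and moderate humidity, droplets will not accumulate. Film and solitary housing do not create the hazard by themselves. Extra transfers would only add work and handling.

**Question 3. How should she proceed?**

She should keep her weekly routine and analyze the data normally. That means drawing a Kaplan–Meier curve for each strain, censoring escapees and final survivors, and comparing strains while allowing for plate effects. If that analysis supports the difference, she can report poorer survival under these conditions.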